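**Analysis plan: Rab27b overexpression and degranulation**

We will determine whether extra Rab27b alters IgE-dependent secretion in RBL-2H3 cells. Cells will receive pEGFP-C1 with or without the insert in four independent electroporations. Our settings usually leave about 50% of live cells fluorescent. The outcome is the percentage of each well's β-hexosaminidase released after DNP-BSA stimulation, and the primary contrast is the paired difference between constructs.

Because secretion by untransfected cells would roughly halve this contrast, we will analyze briefly selected cultures. Both plasmids confer neomycin resistance. After 24 hours of recovery, both arms will receive 0.6 mg/ml G418 until hour 48, then be washed and assayed at equal viable counts. This single day can give nearly 90% expressing cells, exposing otherwise marginal effects. We will double the starting cells to cover losses. Since supporting evidence comes from one laboratory, we will verify enrichment cytometrically and interpret a null result only if Munc13-4, run alongside, enhances release.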